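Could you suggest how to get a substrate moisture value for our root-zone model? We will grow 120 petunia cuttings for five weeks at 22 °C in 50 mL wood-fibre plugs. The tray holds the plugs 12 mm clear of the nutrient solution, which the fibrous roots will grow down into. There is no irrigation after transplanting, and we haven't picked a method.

Your substrate starts out isolated from the liquid, but may not stay so. Fine, wet strands crossing a short gap can gather together and raise water between them. If petunia roots do that, a value taken at the start could be far too low later, and a tray average could describe hardly any plug.

Peat under chrysanthemums can be dry before roots cross, then exceed 70% water by volume once three or more cling together over a gap like yours. Wood fibre may give different values, so measure your own.

Without lifting the tray, which can bundle roots, score plugs as unconnected, connected by separate roots, or connected by a continuous wet bundle. Sample each class present soon after transplanting and again after establishment. Weigh, oven-dry and reweigh the substrate; in 50 mL, each gram lost is two percentage points. Give the model each class's moisture and frequency at both times.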